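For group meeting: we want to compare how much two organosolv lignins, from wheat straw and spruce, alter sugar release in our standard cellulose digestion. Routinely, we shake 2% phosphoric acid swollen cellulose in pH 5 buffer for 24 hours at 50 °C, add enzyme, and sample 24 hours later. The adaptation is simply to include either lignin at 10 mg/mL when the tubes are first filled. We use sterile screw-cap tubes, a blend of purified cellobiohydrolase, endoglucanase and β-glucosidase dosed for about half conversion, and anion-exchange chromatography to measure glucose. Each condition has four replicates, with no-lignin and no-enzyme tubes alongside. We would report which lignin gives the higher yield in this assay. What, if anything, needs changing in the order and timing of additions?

Adding lignin when the tubes are filled gives it 24 hours with the cellulose at 50 °C before any enzyme arrives. The issue is whether that extra day could produce a difference in glucose that would be misread as a difference between the lignins.

During that time, lignin may release soluble phenolics or associate with the swollen cellulose, and straw and spruce lignins may do so to different extents. Either could change the yield, as could adsorption of enzyme later. However, these are all ways in which a lignin alters digestion, and both preparations get the same exposure. They would complicate a claim about mechanism, but the proposed claim is only about yield in this assay.

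Warm lignin in contact with air can also consume oxygen and generate some hydrogen peroxide. With a cocktail containing lytic polysaccharide monooxygenases, this could make timing decisive, because the preincubation would alter their supply of reductant and oxidant, though results on this effect differ between labs. This blend consists of purified cellobiohydrolase, endoglucanase and β-glucosidase, which are hydrolases and need neither. The enzymes are also absent during the first day, so they spend no longer at 50 °C than usual.

A false ranking could arise if glucose were added or removed by another route. Half conversion of 20 mg/mL cellulose gives about 11 mg/mL glucose. Organosolv lignins carry little carbohydrate, and even 2% fully digestible glucan would contribute only about 0.2 mg/mL, while the no-enzyme tubes reveal background that appears without digestion. Sterile, capped tubes at 50 °C limit microbial consumption and evaporation. Chromatography separates out the glucose, avoiding the interference that phenolics cause in colorimetric sugar assays.

Finally, a real difference could be hidden if every digestion ran to completion. Dosing for about half conversion leaves room for the yield to move either way. The no-lignin tubes share any ageing of the cellulose and show the direction of each effect, and four replicates provide the scatter against which to judge the difference.

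Nothing in the order or timing needs changing. Include each lignin when the tubes are first filled, add enzyme after 24 hours, sample 24 hours later, and report the comparison for this assay as planned.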